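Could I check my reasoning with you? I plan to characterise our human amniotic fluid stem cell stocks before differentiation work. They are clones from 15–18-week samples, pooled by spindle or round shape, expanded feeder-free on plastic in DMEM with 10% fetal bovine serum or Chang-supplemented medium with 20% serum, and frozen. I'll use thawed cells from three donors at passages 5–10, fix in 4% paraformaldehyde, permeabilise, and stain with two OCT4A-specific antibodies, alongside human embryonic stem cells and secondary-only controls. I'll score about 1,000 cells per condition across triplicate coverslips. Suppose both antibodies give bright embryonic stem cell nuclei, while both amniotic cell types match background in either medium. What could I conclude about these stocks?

The obvious reading is that your stocks have no detectable OCT4A protein. Bright embryonic nuclei show that the fixation, permeabilisation and antibodies work, and two antibodies agreeing makes a missed epitope unlikely. The usual trouble with OCT4 staining, cross-reaction with other isoforms or pseudogene products, adds signal, so it couldn't explain a negative.

What could undo that? I wonder about a rare positive population, but with none among about 1,000 cells, the rough 95% upper limit is 0.3% per condition. Anything rarer wouldn't change how you describe the bulk stocks. Trace expression below the detection limit would likewise be far short of the level that maintains pluripotency.

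Then I wonder whether expansion in serum, pooling or freezing could have removed cells that once expressed it. That would matter if you were making a claim about fresh amniotic fluid. But you're asking about the thawed cells at passages 5–10 that you'll actually differentiate, and those are exactly what you're staining.

So the straightforward reading holds. Spindle and round stocks from these three donors are negative for OCT4A by immunofluorescence in both media at the passages tested, and you shouldn't treat them as OCT4A-expressing pluripotent cells. They may still be multipotent, which doesn't require OCT4A, so go ahead and let the differentiation work establish which lineages they can make.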